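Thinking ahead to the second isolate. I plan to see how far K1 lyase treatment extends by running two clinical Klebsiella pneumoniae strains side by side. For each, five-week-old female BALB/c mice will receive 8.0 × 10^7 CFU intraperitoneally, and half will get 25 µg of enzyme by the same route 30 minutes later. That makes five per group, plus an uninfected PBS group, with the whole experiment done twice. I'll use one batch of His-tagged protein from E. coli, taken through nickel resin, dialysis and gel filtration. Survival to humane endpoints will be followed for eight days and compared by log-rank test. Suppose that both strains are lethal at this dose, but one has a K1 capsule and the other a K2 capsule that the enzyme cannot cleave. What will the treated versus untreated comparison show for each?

Let's imagine we got a misleading result while the PBS mice stayed healthy and the untreated infected mice all reached their endpoints. What could those controls have missed?

One candidate is endotoxin from E. coli, which nickel resin, dialysis and gel filtration don't reliably remove. Could it stimulate innate defences and make both strains look treatable? That kind of protection generally needs a head start of hours or more. We dose after infection, and 8 × 10^7 bacteria already supply very roughly a microgram of LPS. Modest carryover should add little, so rescue by this route is unlikely. An endotoxin assay on the batch would exclude gross contamination.

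Alternatively, we might miss real activity because the challenge overwhelms the mice. The lyase doesn't kill bacteria itself, so complement and phagocytes must finish the job. However, 25 µg is roughly 10^14 enzyme molecules, or millions per injected bacterium, delivered to the same compartment after only about one doubling. Capsule stripping should be fast. A particularly virulent isolate could make rescue incomplete, but we have good reason to expect a benefit.

So for K1, we expect treated mice to survive longer, with more alive on day eight, and a large effect should be detectable by log-rank test. For K2, the capsule stays intact, and we expect treated and untreated curves to be essentially the same, with both groups reaching endpoints. That pattern would support protection restricted to the capsule type the enzyme cleaves.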